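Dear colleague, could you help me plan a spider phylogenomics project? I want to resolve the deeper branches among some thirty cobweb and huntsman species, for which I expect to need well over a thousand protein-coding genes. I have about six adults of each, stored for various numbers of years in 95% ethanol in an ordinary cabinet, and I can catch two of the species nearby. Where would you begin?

Most people would begin with DNA capture or a new collecting trip, taking the cabinet's RNA for lost. Yet good extracts from such spiders provide a few thousand shared single-copy genes and a well-supported phylogeny. Not every animal is certain to give one, so I would proceed as follows.

1. Reserve a voucher of each species, as extraction leaves no specimen behind.
2. Choose a few preserved individuals of your nearby species, covering the storage ages, and catch matching fresh controls.
3. Blot each spider, grind it whole over liquid nitrogen, and extract with 900 µl of TRIzol and 8 µl of glycogen.
4. Screen by capillary electrophoresis and count the passes. Read the entire trace, because a natural 28S rRNA break distorts integrity scores in many arthropods.
5. Make and amplify cDNA from good extracts, select 500–700 bp library fragments, and sequence 250 bp paired ends.
6. Assemble, for example with Trinity, remove prey and microbial transcripts, and compare complete conserved (BUSCO) genes and orthologs at equal depth.

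Turn to DNA or fieldwork if only the fresh animals work. If the two sets are close, carry on with the cabinet.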